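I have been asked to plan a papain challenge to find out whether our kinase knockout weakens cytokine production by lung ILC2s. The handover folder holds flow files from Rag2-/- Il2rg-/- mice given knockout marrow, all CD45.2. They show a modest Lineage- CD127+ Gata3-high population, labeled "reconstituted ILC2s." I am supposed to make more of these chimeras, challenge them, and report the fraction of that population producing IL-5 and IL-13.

Plots like these can arise in two ways. The graft may produce ILC2s, or the host lung may retain its own immature Lineage- CD127+ cells, some of them Gata3-high. If the knockout blocks development completely, I could end up assaying host cells and blaming their behavior on the kinase. That background is known only from descriptive lung staining of unirradiated mice, and some labs do not see it, so I need to look in ours before any challenge.

1. I will ask for hosts with a congenic allele or reporter that separates them from every donor. Adding CD45.1 competitor marrow would leave knockout and host cells indistinguishable.

2. I will run untransplanted hosts and wild-type recipients beside the knockout group, with identical conditioning and staining. I can give two 200 cGy doses four hours apart, inject two million marrow cells the next day, and harvest at six weeks. I cannot count on irradiation clearing the background.

3. Most importantly, I will require ST2 and CD25 on the Lineage- CD127+ Gata3-high RORγt- cells, because the host population lacks both. That gate must be essentially empty without a graft and well filled with wild-type marrow. I will compare cells per lung as well as percentages.

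4. I will verify engraftment through donor B or T cells.

5. If I find only Gata3-high cells without those markers, they could be host cells, arrested donor cells, or donor cells with altered marker expression. My report will say "inconclusive" until a donor label or genotyping of sorted cells settles their origin.

6. If we add competitive chimeras, I will include a wild-type CD45.1 plus wild-type CD45.2 group with matching conditioning and timing, since either marrow can have an advantage. I will divide CD45.2 by CD45.1 counts and marker intensities within each mouse's mature gate, then compare groups.

The cytokine experiment can proceed once knockout recipients show ST2+ CD25+ cells clearly above background.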